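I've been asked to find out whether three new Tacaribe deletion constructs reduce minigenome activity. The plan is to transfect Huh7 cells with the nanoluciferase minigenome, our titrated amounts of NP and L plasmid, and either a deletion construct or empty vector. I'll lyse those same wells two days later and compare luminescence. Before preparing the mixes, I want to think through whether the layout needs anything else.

Could supplying NP and L conceal inhibition? That happens in Tacaribe particle transfers, where overexpressing them in the receiving cells largely hides the effect of deletion genomes. But I'm reading the very cells I transfect. Nothing is transferred, and without NP and L there would be no viral RNA synthesis to inhibit.

I'll keep the titrated helper amounts, equalize total DNA, and include wells without L for background. Then I'll report each construct's background-subtracted signal as a fraction of the empty-vector signal, as planned.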